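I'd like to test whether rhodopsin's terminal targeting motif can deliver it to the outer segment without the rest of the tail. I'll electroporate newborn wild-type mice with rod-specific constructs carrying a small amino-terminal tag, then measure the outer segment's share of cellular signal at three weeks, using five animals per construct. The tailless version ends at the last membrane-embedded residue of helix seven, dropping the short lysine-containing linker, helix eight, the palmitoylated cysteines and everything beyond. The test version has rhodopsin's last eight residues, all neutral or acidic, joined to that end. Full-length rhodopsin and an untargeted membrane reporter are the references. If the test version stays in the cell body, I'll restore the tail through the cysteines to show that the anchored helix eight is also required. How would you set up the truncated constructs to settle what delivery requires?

Your rescue would be informative only if the short protein stayed behind for lack of a delivery signal, so I'd look first at whether it can leave the endoplasmic reticulum. The small amino-terminal tag worries me little, because the full-length reference carries it too and the targeting motif keeps its free end. Three weeks allows outer segments to form, and five animals should reveal a large difference.

The position of the cut is more troubling. Helix seven is relatively polar, containing the retinal-binding lysine, and positive charge on the cytoplasmic side helps such a segment sit correctly in the membrane. You remove that charge and add nothing basic. The ribosome's exit tunnel also holds some thirty to forty residues, so with only eight following the helix, translation ends before it has properly emerged. It must then insert after release, without its normal flank. Even if it succeeds, the motif may lie too close to the membrane for transport proteins to bind.

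Both truncations could therefore remain in the cell body because they are badly assembled. Restoring everything through the cysteines would return charge, length and helix eight together. You would see a clean rescue and attribute it to the anchored helix, when any suitable linker might have done.

Could success mislead you too? These rods contain abundant normal rhodopsin, which may carry a truncated partner along, and the outer segment takes up even untargeted membrane proteins. The motif's contribution must therefore be judged against an otherwise identical truncation, and your conclusion will apply to rods containing native rhodopsin.

I can't be sure your original cut would fail, but I wouldn't build on it. I'd keep the native lysine-containing linker, replace helix eight and the cysteines with an equally long, flexible, mildly basic spacer, and make that construct with and without the last eight residues. Before electroporating, confirm surface delivery by staining the tag on unpermeabilized cultured cells. Only if that passes and outer segment delivery fails would I interpret a helix eight rescue as evidence about targeting.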